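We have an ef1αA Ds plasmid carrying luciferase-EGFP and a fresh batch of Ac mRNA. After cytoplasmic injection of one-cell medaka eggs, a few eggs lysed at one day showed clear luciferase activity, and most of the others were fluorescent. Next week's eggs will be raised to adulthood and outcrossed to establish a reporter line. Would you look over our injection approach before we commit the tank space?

Carry on injecting the cytoplasm. The site deserves reconsideration when the final product is a one-day whole-egg lysate, because protein made outside the embryo then counts, and an ef1αA plasmid yields more from the yolk. Your eggs are going to become breeders. The construct must reach cells that form the germline, and material passes poorly from medaka yolk into the embryo. Your lysate simply confirmed that the reporter works.

1. Orient each one-cell egg with the cell facing the needle, and inject the plasmid and Ac mRNA into its cytoplasm as before.
2. Keep uninjected siblings to judge survival and development.
3. Select normally developing embryos with widespread fluorescence in the body itself.
4. Raise several candidates, since injected fish are mosaic and some will not transmit the reporter.
5. Cross each adult to wild type and screen the offspring for EGFP.
6. Establish lines from separate founders, then check their expression patterns and segregation, because insertion site and copy number can vary.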